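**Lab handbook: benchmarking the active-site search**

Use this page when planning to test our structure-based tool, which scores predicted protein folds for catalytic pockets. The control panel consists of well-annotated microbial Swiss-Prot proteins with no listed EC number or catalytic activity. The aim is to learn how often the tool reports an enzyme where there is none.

1. **Reread current records with scores hidden.** Only about 60% of such controls have noncatalytic support, and some show evidence of catalysis.
2. **Screen for inhibitors, pseudoenzymes and noncatalytic subunits.** Their names can mislead.
3. **Grade controls as explicitly catalytic, likely catalytic, supported noncatalytic or uncertain.** This exposes doubtful labels.
4. **Compare counts and mean scores by grade.** An embedding classifier scores explicitly catalytic entries highest on average, but that isn't established for structural tools.
5. **Name the rate accurately.** Blank fields don't prove inactivity, so write "hits among proteins lacking enzyme annotation".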